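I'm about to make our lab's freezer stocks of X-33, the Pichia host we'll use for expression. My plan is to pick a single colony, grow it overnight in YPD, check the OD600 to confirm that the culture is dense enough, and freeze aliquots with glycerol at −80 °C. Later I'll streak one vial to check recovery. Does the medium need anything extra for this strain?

What an OD reading reflects depends on what the medium supplies, and YPD already supplies amino acids, including histidine, through its yeast extract and peptone. Your recipe is fine as it stands.

The occasion for an addition is a growth measurement in defined medium. X-33 is His+, but it grows more slowly if histidine is dropped from synthetic complete medium. Someone measuring its rate there should include histidine and compare cultures with and without it. Someone wanting the lineage's wild-type rate should use the ancestor Y-11430, since X-33 retains dozens of mutations from its parent GS115.

Neither concern touches your job. The cells will be in rich broth, the reading only tells you whether there are enough to freeze, and X-33 is the very strain that you want to preserve. Extra flasks or a second strain would not change what you do.

Grow the colony in ordinary YPD, check the density, mix with sterile glycerol and freeze. Label the vials as X-33, and streak your test vial as planned.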